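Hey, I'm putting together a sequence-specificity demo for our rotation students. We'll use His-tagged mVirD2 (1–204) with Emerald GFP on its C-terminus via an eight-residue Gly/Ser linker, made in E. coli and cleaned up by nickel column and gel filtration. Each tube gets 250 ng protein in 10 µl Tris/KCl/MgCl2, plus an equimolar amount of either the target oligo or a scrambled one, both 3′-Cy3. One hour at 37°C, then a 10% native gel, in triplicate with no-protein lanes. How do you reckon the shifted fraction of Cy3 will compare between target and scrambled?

VirD2 recognises its target in single-stranded DNA, nicks it using Mg²⁺, and stays attached through a tyrosine to the 5′ end of the downstream fragment. That fragment carries your 3′ Cy3, so the label travels with the protein. At roughly 52 kDa, 250 ng gives you about 5 pmol, or 0.5 µM of each partner, which is reasonable for an hour's reaction.

GFP is a bulky passenger, so I did wonder about obstruction. But it folds independently and sits on a flexible linker at the end where the rest of VirD2 would normally continue. It's also in both tubes, and would have to nearly abolish activity to erase the contrast, which seems unlikely.

I'd expect a much higher shifted fraction with the target: a clear, slow Cy3 band, with some free oligo remaining because a 1:1 reaction is unlikely to go to completion. The scrambled lanes should show little or no shift, much like the no-protein lanes. Have the students divide shifted Cy3 by total Cy3 in each lane.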